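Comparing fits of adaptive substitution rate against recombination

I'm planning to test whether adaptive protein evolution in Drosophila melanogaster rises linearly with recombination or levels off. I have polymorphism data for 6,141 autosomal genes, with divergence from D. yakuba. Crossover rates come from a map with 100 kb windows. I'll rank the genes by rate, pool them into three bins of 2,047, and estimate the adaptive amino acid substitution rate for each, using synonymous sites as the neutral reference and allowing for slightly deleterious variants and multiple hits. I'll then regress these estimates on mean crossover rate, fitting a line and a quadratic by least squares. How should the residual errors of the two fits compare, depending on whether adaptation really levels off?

Three bins give you three data points, and a quadratic has three parameters. It will pass exactly through all three estimates, leaving zero residual error and no residual degrees of freedom, whether adaptation levels off, rises linearly or has no relationship with recombination at all. Having 2,047 genes in each bin makes the points more precise, but the regression still sees only three.

The line has two parameters and one residual degree of freedom. Its error will be above zero unless the points happen to be perfectly collinear. Real levelling off would tend to enlarge that error, but sampling noise also contributes. The quadratic therefore wins in either case, and its winning tells you nothing. An F test cannot be computed because the quadratic supplies no residual variance, and AIC calculated from those residuals breaks down too.

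The three points do hold some information about shape. You could bootstrap genes within bins and ask whether the slope from the low to the middle bin exceeds that from the middle to the high bin. That would be a valid, coarse test of concavity. However, it would depend on where the boundaries fall, since a steep rise confined to the lowest crossover rates would be averaged into one bin, and it could hardly distinguish a plateau from a slower continuing rise.

For your question, use many more bins, for example about 30 with roughly 200 genes each. Bootstrap the estimates, preferably by genomic block because neighbouring genes share map windows and history, and weight the fits by precision. Compare the line with a saturating curve, such as a − b·exp(−cr), where r is crossover rate, using AICc or cross-validation. This describes a plateau better than a quadratic, which eventually turns downward. If the saturating curve also wins with 20 and 50 bins, you have good evidence of levelling off.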